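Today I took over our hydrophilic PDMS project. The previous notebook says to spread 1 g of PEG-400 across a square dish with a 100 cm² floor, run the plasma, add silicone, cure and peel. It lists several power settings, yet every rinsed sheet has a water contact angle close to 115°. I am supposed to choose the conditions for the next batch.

Angles like these arise when the skin never closes or breaks during casting, leaving plain silicone exposed. Its folds probably need to rest on the dish, which becomes unlikely beyond about 50 μm of liquid. Our gram makes roughly 90 μm, so I will leave the power alone and aim for 20–30 μm.

I will plasma-activate and tare the dish, pour in 10 g of PEG, and let it drain under vacuum, facing downward at about 35°. After an hour I will reweigh it, adjusting the time to leave 0.22–0.34 g before making the skin.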